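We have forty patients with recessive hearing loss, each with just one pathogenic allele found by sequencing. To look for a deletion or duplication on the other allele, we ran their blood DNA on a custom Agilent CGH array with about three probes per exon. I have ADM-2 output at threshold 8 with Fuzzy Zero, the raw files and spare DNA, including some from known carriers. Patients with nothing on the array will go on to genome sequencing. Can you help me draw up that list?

Recall the arrays before labelling anyone negative. A single-exon change on your design has about three probes behind it and may only scrape past threshold 6. Because the score scales with the mean shift times the square root of probe number, a wide, slight baseline wobble can pass 8 when that exon cannot. You could be missing around half of the real variants for little improvement in reliability.

1. Check each array's derivative log ratio spread. You want 0.2 or lower, and should rehybridize at 0.3 or higher.
2. Rerun ADM-2 at 6. Switch Fuzzy Zero off, and switch centralization and GC correction on.
3. Take every interval with at least two probes and a mean log2 ratio beyond ±0.3.
4. Remove false calls by probe amplitude. At least one probe in three must reach +0.5 for a duplication or −0.8 for a deletion, and a three-probe interval needs two. Real heterozygous changes lie near +0.58 and −1, which wobbles rarely approach. Together with the lower threshold, this matters most.
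5. Look through every profile, paying particular attention to each exon of the gene with the known allele, called or not. Rate candidates as likely, possible or unlikely given neighbouring probes and overall scatter, and get a second reader's review.
6. Verify reportable findings by qPCR, however convincing they look, and test parents where possible to establish phase.

These cutoffs rest on modest evidence. Before committing, tally the verified and disproved calls that survive each setting, using carriers of small variants, since large controls cannot distinguish the options. Ease the amplitude limits if true changes fall short of them, and do not apply them where you suspect mosaicism.

Send for sequencing everyone left without a confirmed second allele. Run several samples twice to gauge what one hybridization overlooks, and keep copy number analysis in the sequencing plan, because a negative array does not exclude a small variant.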